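Geneticists cross yeast mutants to learn whether one defect eases or aggravates another. A certain mutant cell-cycle protein eases problems in finishing mitosis, yet reportedly aggravates them when it carries a detection tag. The mechanism is unknown. What carries over is that a result from a tagged protein may belong to that construct alone.

**Exercise**

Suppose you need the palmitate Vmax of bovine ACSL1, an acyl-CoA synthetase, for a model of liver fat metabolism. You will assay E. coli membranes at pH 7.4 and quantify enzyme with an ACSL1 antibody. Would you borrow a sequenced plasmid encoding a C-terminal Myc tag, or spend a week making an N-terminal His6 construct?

**Solution**

One altered molecule is being asked to represent the natural one, although additions can disturb the contacts that a protein needs. The borrowed plasmid matches the tagged yeast strain, and Vmax matches the outcome of the cross. No common mechanism is implied. Here the tag would probably hamper the C-terminal domain as it closes for catalysis, so the model could understate the liver's capacity.

Spend the week. In human ACSL6, C-terminal tagging can leave convincing activity that is only about a tenth of the N-terminally tagged level. Laboratories differ, and the bovine enzyme may escape, so verify it. Encode His6, a short linker and full-length ACSL1 with nothing after its last residue. Assay both designs beside untagged enzyme, each expressed separately, and give the model the untagged values if they differ.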